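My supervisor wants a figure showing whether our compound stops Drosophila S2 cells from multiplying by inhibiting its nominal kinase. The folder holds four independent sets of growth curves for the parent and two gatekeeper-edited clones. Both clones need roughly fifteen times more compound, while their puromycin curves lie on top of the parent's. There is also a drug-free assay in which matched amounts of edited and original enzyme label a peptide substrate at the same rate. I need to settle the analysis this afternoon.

Is there any reason to distrust the simple ratio? I would worry if the edit had impaired the enzyme, pushing cells onto another kinase that our compound also blocks, because that can erase or invert resistance. The peptide assay shows full activity, however, so extra inhibitors aimed at a backup would add little.

I'll calculate log[EC50(clone)/EC50(parent)] for each experiment, then plot the back-transformed mean and confidence interval beside the puromycin result. A large, compound-specific shift in both clones supports on-target action, and the legend will say so.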